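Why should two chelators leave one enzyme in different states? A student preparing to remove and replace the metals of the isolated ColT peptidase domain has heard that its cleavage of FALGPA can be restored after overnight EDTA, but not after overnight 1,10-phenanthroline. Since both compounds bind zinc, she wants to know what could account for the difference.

The cause is unsettled. Phenanthroline might bind the active-site zinc and permanently distort the residues that hold it. Alternatively, some might come through desalting and capture the zinc added afterward.

The behavior itself is simpler to state. Both treatments leave considerable activity. Zinc combined with calcium lifts the EDTA-treated domain above that level, whereas the phenanthroline-treated domain responds to neither metal nor to the pair. Someone relying on phenanthroline alone could thus overlook a real requirement.

Because laboratories differ in their results, the student should first see whether her preparation behaves this way. She should treat parallel samples with each chelator and with solvent only, desalt them, and measure each with no metal, zinc, calcium and both. Any sample that fails to respond to the pair should get a second desalting, a zinc titration and a longer incubation. Recovery at that stage points to carryover or poor reloading. Continued failure suggests lasting damage, without identifying its mechanism.

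She need not settle the mechanism to proceed. She should plan on EDTA and adopt it once her comparison shows recovery.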